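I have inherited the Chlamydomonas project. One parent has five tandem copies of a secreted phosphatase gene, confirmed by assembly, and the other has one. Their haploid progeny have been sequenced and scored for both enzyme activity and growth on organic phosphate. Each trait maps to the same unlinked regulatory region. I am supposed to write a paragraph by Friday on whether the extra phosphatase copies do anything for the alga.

What do I actually know about these progeny? I know whose flanking markers they carry. I have no counts, and a tandem array can change length without disturbing those markers. If progeny with the five-copy haplotype now average three, the marker contrast is halved, and under a linear effect I would need about four times as many to detect it.

The alignments can settle this. For every scored strain I will divide mean deduplicated depth across the repeat unit by depth in single-copy flanks, checking that the DNA came from the assayed culture. Then I will plot counts by haplotype and tabulate them against the regulatory allele.

Within each regulatory genotype I will regress the trait on copies and report the slope with its interval. Activity and growth get separate fits, since they could respond in different backgrounds. Refitting among carriers of the amplified haplotype will help separate dosage from neighboring variants.

If the counts are not ready by Friday, my paragraph can say only that no haplotype effect was detected.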